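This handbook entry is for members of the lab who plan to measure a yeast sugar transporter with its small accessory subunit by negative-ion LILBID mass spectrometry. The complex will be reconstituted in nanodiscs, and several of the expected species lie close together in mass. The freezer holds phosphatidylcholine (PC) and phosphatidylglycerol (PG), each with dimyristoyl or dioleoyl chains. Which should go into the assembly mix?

1. Choose dimyristoyl PG (DMPG), despite its sticky-looking headgroup. Judged by empty-disc peak widths, it leaves about half as many lipids attached as dimyristoyl PC.
2. Check the chains, because dioleoyl PG merely ties with dioleoyl PC. Length or unsaturation likely helps PG hold on, perhaps through the scaffold gripping tails, or perhaps by stopping negative scaffold ions from shedding anionic lipid.
3. Use smaller discs if the complex fits, because they retain fewer dimyristoyl lipids.
4. Test transport and oligomeric state, because lipids can alter them. If both hold, proceed with DMPG.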